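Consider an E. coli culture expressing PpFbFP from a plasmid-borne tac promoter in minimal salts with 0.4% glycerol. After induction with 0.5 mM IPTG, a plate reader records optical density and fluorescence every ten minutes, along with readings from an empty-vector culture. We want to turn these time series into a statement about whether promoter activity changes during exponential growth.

Begin with what produces the signal. Let X be biomass, measured as OD, and F be reporter fluorescence, read at 450 nm excitation and 495 nm emission. We estimate c = F/X by subtracting the empty-vector fluorescence/OD from the culture's ratio.

Suppose fluorescence appears at rate p per biomass and is lost with rate constant k. Then dF/dt = pX − kF, while dX/dt = μX. The quotient rule gives dc/dt = p − (k + μ)c. Writing s for the slope of ln(c) against time, we obtain:

c(μ + s) = p − kc.

This is net fluorescence production per biomass. Fit μ and s over the interval where ln(OD) is linear. Steady state gives s = 0. With no net production, s = −μ and c halves each doubling. Anything steeper requires loss beyond dilution.

Reading a falling c as promoter shutdown assumes that only transcription changed. Yet p also depends on new protein acquiring flavin mononucleotide, and k includes degradation. Strongly expressed PpFbFP and EcFbFP can fade under a steady promoter in minimal medium, particularly glycerol. Degradation is partly responsible, while flavin shortage remains a hypothesis. One curve cannot separate these terms.

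The decisive step is therefore to change the reporter while holding everything else fixed. Choose iLOV, which drifts much less, and build a flavin-independent YFP benchmark with identical promoter, vector and host. Grow them in the glycerol medium at several IPTG levels from 0.01 to 10 mM, with aeration so YFP matures. Compare μ for burden and s for drift, since equal growth does not guarantee faithful reporting.

A trend belongs to the promoter only if YFP agrees. Otherwise, immunoblot equal biomass at three exponential-phase times. Declining protein suggests degradation or reduced synthesis, and constant protein with declining fluorescence suggests incomplete loading. Then change reporters or conditions until the profiles match. The evidence for this drift covers one strain and promoter over about one doubling, so measure it in yours.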